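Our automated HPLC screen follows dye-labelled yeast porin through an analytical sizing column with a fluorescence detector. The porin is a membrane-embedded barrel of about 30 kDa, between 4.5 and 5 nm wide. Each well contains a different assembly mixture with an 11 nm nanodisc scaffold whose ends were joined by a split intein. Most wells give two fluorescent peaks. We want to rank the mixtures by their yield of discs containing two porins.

1. Integrate both peaks, provisionally scoring the longer retention time as two porins. An intein-closed belt also limits the perimeter, so another barrel displaces lipid and can shrink the particle. Scoring the faster peak could invert your ranking.
2. Never set occupancy windows using a smaller scaffold, because its one-porin discs may run with your two-porin discs.
3. Scale up one well and count barrels in each peak by cryo-EM before ranking. This elution order is sparsely documented, and fluorescence intensity alone does not give copies per disc.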